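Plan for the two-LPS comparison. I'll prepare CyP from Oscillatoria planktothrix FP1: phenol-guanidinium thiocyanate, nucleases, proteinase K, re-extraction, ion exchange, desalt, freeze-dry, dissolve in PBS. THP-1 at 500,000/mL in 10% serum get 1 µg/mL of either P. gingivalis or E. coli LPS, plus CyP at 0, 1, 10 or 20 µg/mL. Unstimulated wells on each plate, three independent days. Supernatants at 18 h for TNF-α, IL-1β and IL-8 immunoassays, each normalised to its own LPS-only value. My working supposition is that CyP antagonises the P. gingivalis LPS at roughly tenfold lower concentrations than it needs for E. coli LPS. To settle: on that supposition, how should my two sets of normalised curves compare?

My immunoassays measure cytokine accumulated over 18 hours, which depends on both the number of working cells and how strongly each is stimulated. Could CyP lower it by killing cells, perhaps through leftover phenol or guanidinium? Ion exchange, desalting and freeze-drying should remove nearly all of those, and an LPS-like molecule at 20 µg/mL in 10% serum is unlikely to be very toxic. To imitate strong antagonism it would have to disable most of the cells. Both arms also get the same CyP, so toxicity would pull both curves down at similar doses and would not produce a tenfold separation. A viability stain at the top dose would be enough to check.

I also wonder about the denominators. P. gingivalis LPS is usually the weaker stimulus, so basal secretion, especially of IL-8, could form a larger share of its signal and make inhibition look incomplete. My unstimulated wells let me subtract that before normalising. If a cytokine barely rises above baseline, as IL-1β might in undifferentiated THP-1, I should leave its ratio uninterpreted. Neither point changes the expected order.

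On my supposition, both curves start at 100%, and the P. gingivalis curve falls earlier, lying about one log unit to the left on a logarithmic CyP axis. The clearest check is that P. gingivalis LPS with 1 µg/mL CyP should be inhibited about as much as E. coli LPS with 10 µg/mL. For illustration, simple inhibition curves with midpoints of 0.5 and 5 µg/mL would leave roughly 33%, 5% and 2% of the P. gingivalis response at my three doses, against 83%, 33% and 20% for E. coli. The curves should converge as both approach baseline, and without any selectivity they would overlap throughout. Since the P. gingivalis midpoint may lie below my lowest dose, I would add 0.1 and 0.3 µg/mL to put a number on the shift.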